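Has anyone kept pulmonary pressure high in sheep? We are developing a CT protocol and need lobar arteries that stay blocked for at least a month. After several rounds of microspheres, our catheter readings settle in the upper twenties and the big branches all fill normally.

Pilot long silk strands on their own. They form durable plugs in large arteries, probably by tangling, while microspheres travel to the periphery. The pig recipe is 15–30 sterile size 0 strands per session, each 15 cm long, flushed singly with saline. Work weekly, left, right, left, leaving the right cranial lobe open. Stop above mean pulmonary pressures of 40, 45 and 50 mmHg, respectively, or sooner for falling output, systemic hypotension or complete occlusion. Deaths can occur and transfer to sheep is unproven, so check angiograms and pressures four weeks afterward.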